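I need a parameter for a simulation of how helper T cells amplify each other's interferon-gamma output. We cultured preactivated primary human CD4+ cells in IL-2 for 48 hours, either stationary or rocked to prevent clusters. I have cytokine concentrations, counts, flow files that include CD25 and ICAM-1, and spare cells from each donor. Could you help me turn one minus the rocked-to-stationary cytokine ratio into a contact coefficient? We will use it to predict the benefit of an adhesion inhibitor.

That coefficient could overpredict the inhibitor's benefit. Rocking can itself bring down CD25 and ICAM-1 on preactivated cells, even with supplemental IL-2, so your ratio may include a lower activation state as well as lost contact.

Start with the flow files. For each marker and donor, take the intensity across all live single cells and compute d = log2(rocked/stationary). Anticipate d below zero, even if counts and percent positive agree. Reports are sparse and inconsistent across labs, so measure this shift yourself. Also verify that plates, volumes and densities matched, and that rocking reduced clusters without lowering viability.

If the markers fell, label your ratio as the combined influence of agitation, contact and activation. Dividing it by the CD25 ratio will not rescue it, because cytokine output need not be proportional to CD25.

For the prediction, use the spare cells in stationary wells with LFA-1 blockade or an isotype control. Confirm reduced clustering, measure both markers again, and calculate 1 − (blocked/control cytokine output) per donor. That more closely represents what an adhesion inhibitor would do.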